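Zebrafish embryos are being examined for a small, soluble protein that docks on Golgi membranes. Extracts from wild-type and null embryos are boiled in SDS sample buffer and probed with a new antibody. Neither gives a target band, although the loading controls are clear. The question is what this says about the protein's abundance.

Band intensity arises roughly as S = kAf, where k is detection sensitivity, A is the amount loaded, and f is the fraction remaining detectable after preparation. Limited evidence shows that boiling can push f toward zero even for soluble, globular membrane-associated proteins, mimicking low k or A. To isolate f, split one cold, protease-inhibited extract in reducing sample buffer. Blot equal portions together after 10–15 minutes at room temperature or 5 minutes at 95 °C. Since k and A cancel, S(boiled)/S(unheated) = f(boiled)/f(unheated). For a band absent from null embryos, a ratio well below one means you should omit heating.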